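Negative results are ambiguous when detection requires both the event of interest and something else. Cellular heat-stability assays require a drug both to bind its target and to alter its melting. For unexplained reasons, GSK′872, an established inhibitor of the kinase RIPK3, produces no detectable change.

Gene deletion in mycobacteria requires a mutant both to be viable and to emerge from selection. Some deletions resist direct recovery although the cells, obtained another way, grow almost normally, possibly because selection is the obstacle. Both procedures can miss what they seek.

Worked case.

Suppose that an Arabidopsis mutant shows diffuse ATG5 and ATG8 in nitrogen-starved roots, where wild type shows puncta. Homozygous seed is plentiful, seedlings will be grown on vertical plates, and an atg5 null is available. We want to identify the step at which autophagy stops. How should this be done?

The starting clue is another compound signal: visibility requires both attachment and concentration, and losing either erases it. Clustering thus occupies the position of altered melting or surviving selection. Assuming that attachment failed could assign the gene too early a role.

Diffuse autophagy proteins can be membrane-bound. Without ATG13, for example, ATG8 looks cytosolic despite being lipidated. The new mutant therefore needs two separate measurements, on roots treated as for imaging. Fractionate detergent-free extracts, and blot lysate, supernatant and pellet for early proteins, PIP2;7 and UGPase. Then resolve ATG8–PE from 30-minute samples on a urea gel beside the null. Loss from the pellet at constant totals supports defective recruitment or retention. Retention with reduced ATG8–PE suggests a subsequent block, while persistence of both suggests faulty assembly that spares lipidation.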